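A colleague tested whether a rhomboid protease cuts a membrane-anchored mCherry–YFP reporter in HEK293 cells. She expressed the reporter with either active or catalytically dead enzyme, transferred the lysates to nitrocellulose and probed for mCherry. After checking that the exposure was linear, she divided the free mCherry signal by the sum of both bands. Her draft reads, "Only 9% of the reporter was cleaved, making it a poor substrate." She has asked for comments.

The blot does not yet support "poor substrate." Her calculation assumes that a molecule of free mCherry registers as strongly as a molecule of fusion. It can register much more weakly, enough for a reporter that is half cleaved to look less than a tenth cleaved. The exposure check cannot catch this, since a poorly detected band can still be linear.

Her first priority is to blot those lysates with anti-GFP and compute the fraction independently from the YFP fragment. A much higher value would point to missed mCherry. Similar values would be less decisive if the two fragments are close in size and could be lost together.

She should also compare equal loads from the active and dead enzyme samples, provided reporter expression matches. With U as the full-length signal, cleavage is 1 − U(active)/U(dead). This avoids comparing different species, though it includes nonspecific degradation and resolves small changes badly. A large drop in precursor with little gain in product would be a warning.

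If she can obtain fully cleaved reporter, she should put it on the same membrane as an equal amount of uncleaved reporter. With P as the product signal, the relative response is k = P(fully cleaved)/U(uncleaved), and her corrected fraction is P/(P + kU). A k near 1 would vindicate her arithmetic. She needs her own value, because support for this effect comes from few setups and its cause is unproven.

Finally, she should use a readout with no transfer step, such as FRET loss scaled between intact and fully cleaved controls. If the mCherry remains membrane-enclosed after cutting, its release on permeabilization would also serve.

Meanwhile, the draft should say, "Free mCherry accounted for 9% of the blot signal, which may substantially underestimate cleavage." Identically processed blots can suggest broad trends among substrates, but may misorder them.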